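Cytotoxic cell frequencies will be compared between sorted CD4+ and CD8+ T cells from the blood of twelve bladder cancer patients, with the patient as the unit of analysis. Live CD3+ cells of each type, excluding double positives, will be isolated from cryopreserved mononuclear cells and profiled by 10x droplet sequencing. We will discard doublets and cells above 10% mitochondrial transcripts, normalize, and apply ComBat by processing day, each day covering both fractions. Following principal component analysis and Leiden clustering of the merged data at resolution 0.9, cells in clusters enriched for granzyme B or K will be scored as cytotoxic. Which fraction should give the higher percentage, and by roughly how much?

Each patient will contribute one cytotoxic percentage per fraction, and the twelve pairs will be compared by a Wilcoxon signed-rank test, reporting the median difference and its interval. Lineage comes from the sort, so it does not depend on detecting CD4 or CD8 transcripts. Because every processing day includes both fractions, batch correction should preserve the difference between them.

In blood, most effector and memory CD8+ cells express granzyme B, granzyme K or both, and these subsets are abundant at the ages typical of bladder cancer. Circulating CD4+ cells are mostly naive, central memory or helper cells with little of either.

Merged clustering could draw some CD4+ cells into clusters dominated by CD8+ cells. However, cells join those clusters because they share an expression programme, including granzymes, NKG7 and CCL5, so CD4+ cells landing there will largely be the cytotoxic ones we intend to count. Borderline memory cells might shift the CD4+ figure by a few percentage points. That would tend to narrow the gap, and tens of points of misassignment would be needed to close it. The comparison can therefore be read as planned.

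Patients will vary considerably, particularly with age and cytomegalovirus status, but nearly all should show the same direction. The CD8+ fraction should be higher, at roughly 50–70% cytotoxic against roughly 5–15% for CD4+ cells, a gap of around 40–60 percentage points and typically fivefold or more.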